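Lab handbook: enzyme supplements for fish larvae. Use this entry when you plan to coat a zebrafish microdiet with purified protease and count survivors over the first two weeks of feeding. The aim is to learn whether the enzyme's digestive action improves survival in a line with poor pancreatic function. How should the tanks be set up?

The usual enzyme versus vehicle design lumps catalysis together with added protein. Inactive protein partly rescues pectinase-null leaf beetle larvae, so check for that risk in fish.

1. Pilot vehicle against albumin at the enzyme's mass in several tanks, recording survival and intake per live fish, to see whether protein helps.
2. Size for the smallest important gap, because halving it roughly quadruples the fish needed.
3. Run vehicle alongside equal masses of active protease, confirmed inactive boiled protease and albumin, coated identically for comparability.
4. Credit only active minus boiled to catalysis, since both supply protein.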